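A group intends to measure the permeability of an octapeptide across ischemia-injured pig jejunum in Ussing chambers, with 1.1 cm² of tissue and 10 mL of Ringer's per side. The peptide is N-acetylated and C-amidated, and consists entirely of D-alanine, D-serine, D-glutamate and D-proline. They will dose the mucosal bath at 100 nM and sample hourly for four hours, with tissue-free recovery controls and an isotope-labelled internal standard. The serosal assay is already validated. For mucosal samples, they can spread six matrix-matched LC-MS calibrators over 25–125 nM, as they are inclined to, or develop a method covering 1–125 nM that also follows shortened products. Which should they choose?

The mucosal bath starts with 1 nmol of peptide, and three quarters of that would have to disappear before a sample fell below 25 nM. Transport cannot plausibly do it. At an apparent permeability of 10⁻⁶ cm/s, 1.1 cm² of tissue clears about 0.016 mL in four hours, or 0.16% of the bath. Even at 10⁻⁵ cm/s, generous for a hydrophilic octapeptide across injured jejunum, the loss is only 1.6%. The low concentrations will be on the serosal side, where the assay is already validated.

Digestion could be much faster than transport for an ordinary peptide, since the jejunal brush border is rich in peptidases and injured cells release more. Here, though, every residue has the D configuration, which those enzymes handle very poorly, and both ends are capped against exopeptidases. D-amino acid oxidase acts on free amino acids, so it offers no route into the intact chain. Residual bacteria might have some unusual activity, but it is hard to see them consuming most of the dose in four hours on rinsed tissue. A method for shortened products would probably have almost nothing to follow.

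Adsorption deserves a thought at 100 nM, but this small, polar, negatively charged peptide is an unlikely candidate for heavy sticking, and the tissue-free controls will show losses to the apparatus. The tissue and mucus amount to a few tenths of a millilitre beside a 10 mL bath, so equilibration with their water would remove only a few percent. Sampling is also too small an effect: even withdrawing and replacing a full millilitre four times would leave about 66 nM. In the other direction, evaporation would have to remove 2 mL to push the concentration past 125 nM. Material shed by the injured mucosa could suppress ionisation, but the labelled standard and matched matrix address that.

The mucosal samples should therefore stay near 100 nM, with comfortable room on either side. The group should use the six matrix-matched calibrators over 25–125 nM.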